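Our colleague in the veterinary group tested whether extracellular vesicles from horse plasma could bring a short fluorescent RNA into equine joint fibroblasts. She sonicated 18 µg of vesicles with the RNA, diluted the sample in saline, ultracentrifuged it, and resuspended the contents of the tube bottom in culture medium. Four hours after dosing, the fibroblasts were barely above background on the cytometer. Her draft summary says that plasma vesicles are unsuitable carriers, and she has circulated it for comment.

The conclusion is premature, since nothing shows that loaded vesicles survived the wash. A preparation this small can lose virtually its whole signal in one ultracentrifuge run. Poor pellet recovery is the likeliest reason, though RNA could also escape.

She should load again, using 18 µg and 1 nmol of RNA in 20 µL of Opti-MEM, and dose the fibroblasts directly with the unseparated sample. Each well should hold about 100,000 cells in 250 µL, with vesicle-depleted serum. A vesicle-free well must get equal buffer and RNA, making both 4 µM. Untreated and lipofected cells complete the plate. After four hours and a cell wash, the vesicles' contribution is the fluorescence remaining once the vesicle-free value is subtracted. She should also state what percentage of cells is positive.

This loss is not well documented across species. Capturing material on aldehyde/sulfate latex beads before and after her wash would reveal whether it happens here, and staining for a vesicle marker would help distinguish missing vesicles from leaked cargo.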